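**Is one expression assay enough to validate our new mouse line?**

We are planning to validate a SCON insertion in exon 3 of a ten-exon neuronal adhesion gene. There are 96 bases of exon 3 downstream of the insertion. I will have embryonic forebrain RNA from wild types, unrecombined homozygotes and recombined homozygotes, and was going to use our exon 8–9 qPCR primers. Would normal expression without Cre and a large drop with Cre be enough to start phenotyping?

A distant qPCR is the customary check, but it counts damaged messages along with intact ones. SCON's donor, which remains after Cre, can splice directly to the next native exon. For you, that would remove the cassette and the last 96 bases of exon 3. At a locus with this behaviour, a minority of transcripts skip before Cre and essentially all do afterwards. A distant assay can then look normal beforehand and still read roughly a fifth of wild type when no intact message is detectable.

Not every lab gets the same outcome with these cassettes, so test your line as follows.

1. **Add qPCR across the exon 3–4 junction.** This matters most. Put the forward primer within those last 96 bases and the reverse in exon 4, and run it beside exon 8–9 in all three groups.
2. **Convert both assays to percent of wild type.** Subtract reference-gene Ct from target Ct to get ΔCt, subtract the mean wild-type ΔCt to get ΔΔCt, and calculate 100 × 2^(−ΔΔCt). A shortfall at exon 3–4 relative to exon 8–9 flags the loss.
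3. **Identify the transcripts.** Run RT-PCR from exon 2 to exon 4 and from exon 2 to exon 5. Skipping makes products 96 bases shorter than wild type. Retained SCON makes them 189 bases longer before Cre or 55 longer afterwards. Sequence even the dim bands, as retention and skipping can coexist.
4. **Look for the protein.** Your skip would remove 32 amino acids in frame, which could leave a working molecule. Use an antibody that recognises a region outside that stretch.

Start phenotyping as planned if splicing and exon 3–4 levels are normal before Cre and you find only retention afterwards. Include both wild-type and Cre-negative controls if the unrecombined allele skips. If the recombined allele skips, hold off calling it a null, and first try a site where the lost length is not divisible by three and the new junction leads to an early stop.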